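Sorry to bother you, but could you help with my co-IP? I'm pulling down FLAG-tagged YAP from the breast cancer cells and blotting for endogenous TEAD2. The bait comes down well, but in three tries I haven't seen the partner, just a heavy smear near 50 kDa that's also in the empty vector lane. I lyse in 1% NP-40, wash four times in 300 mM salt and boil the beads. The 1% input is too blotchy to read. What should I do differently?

That smear is almost certainly antibody heavy chain released by boiling, and it would hide TEAD2, which runs near 50 kDa. Elute with 150 micrograms per ml of 3xFLAG peptide for 30 minutes at 4°C instead. Blot with a rabbit TEAD2 antibody if your FLAG antibody is mouse, using a conformation-specific secondary.

Your washes may also be stripping the partner, so use three at 150 mM salt with 0.1% NP-40. Briefly sonicate the lysate to release nuclear TEAD2, then clear it well.

Before repeating the IP, get a clean input band using 20 to 40 micrograms of lysate, fresh blocker and filtered antibody. If none appears, try a pan-TEAD antibody, since your cells may mainly express TEAD1 or TEAD4. Harvest subconfluent cells, when more YAP is nuclear.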